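Staining for NG2 alongside a division marker is meant to count multiplying precursors of the brain's myelin-forming cells. Dividing microglia, which are immune cells, can take the same stains, so counts run high, particularly after irradiation, unless a microglial marker is added.

Annexin V is meant to locate wounds in yeast membranes. It also binds the harmless scars left by budding, and only the shape of a separate chitin stain tells them apart: rings for scars, spots for wounds. In each case a supposedly distinctive signal has a second source, which takes independent evidence to recognize.

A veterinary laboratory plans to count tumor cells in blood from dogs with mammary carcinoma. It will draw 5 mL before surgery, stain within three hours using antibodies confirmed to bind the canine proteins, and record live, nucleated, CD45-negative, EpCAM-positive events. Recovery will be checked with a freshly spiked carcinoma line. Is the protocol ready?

The gate assumes that CD45 has only one source. If tumor cells are a second, like the microglia or the scars, they will be scored as leukocytes, and dogs shedding them may appear clear. Spiked cells start out CD45-negative and would conceal the loss.

Some human circulating tumor cells carry CD45, possibly from leukocyte vesicles, and this gate discards them. Whether it does so in dogs needs a pilot in affected animals. Replace CD45 exclusion with a lineage cocktail validated for canine leukocytes, and keep lineage-negative, EpCAM-positive cells whatever their CD45 signal. Collect lineage-positive, EpCAM-positive events separately, since human tumor cells can also bear CD3, CD14 or CD16. Image both groups to exclude doublets, and ideally seek copy-number alterations against each dog's leukocytes, before deciding which subsets the routine count must include.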